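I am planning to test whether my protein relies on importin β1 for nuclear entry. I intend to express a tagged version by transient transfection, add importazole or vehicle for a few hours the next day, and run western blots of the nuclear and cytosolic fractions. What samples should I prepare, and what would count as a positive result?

A positive result is a nuclear loss that exceeds any general loss of your protein. Importazole can depress levels of transiently expressed proteins in as little as three hours. A weaker nuclear band is therefore insufficient, and a stronger cytosolic band is not required.

Prepare four conditions: your construct and a non-nuclear protein sharing its tag and promoter, each with drug and vehicle. The second construct reports general decline through its cytosolic band and background through its nuclear band.

Save whole lysate from all four before fractionating, and blot it. Findings vary between laboratories, so you need to see whether totals fall in your cells and whether the two proteins behave alike. If they fall steeply, assess viability and soften the treatment.

Use lamin and GAPDH to verify separation, then calculate N = nuclear tag / lamin and C = cytosolic tag / GAPDH. For each of three or more independent repeats, take R = (N_drug / N_vehicle) / (C_drug / C_vehicle).

Call the result positive when R stays below one, your nuclear signal is clear of background, and the control shows no matching nuclear drop.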